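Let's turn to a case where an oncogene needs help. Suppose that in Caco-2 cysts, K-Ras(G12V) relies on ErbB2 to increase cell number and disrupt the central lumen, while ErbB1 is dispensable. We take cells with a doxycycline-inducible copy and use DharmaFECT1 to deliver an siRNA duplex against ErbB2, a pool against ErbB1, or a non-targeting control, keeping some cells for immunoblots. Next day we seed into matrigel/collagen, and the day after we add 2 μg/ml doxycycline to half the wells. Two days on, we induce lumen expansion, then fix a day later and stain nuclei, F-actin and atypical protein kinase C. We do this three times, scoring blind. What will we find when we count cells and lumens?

I'll start with timing, because the knockdown has to cover the period when K-Ras acts. Doxycycline goes in two days after transfection, and fixation comes on day five. Induced cells divide more and could dilute their siRNA faster than uninduced cells, so fading would not cancel exactly. Still, these cysts undergo only a few divisions, and ErbB2 would have to return early in the three-day induction to erase the effect. Some late recovery seems more plausible, and that would only soften the rescue.

Next I notice that ErbB2 gets a single duplex while ErbB1 gets a pool. Each sequence can silence its own set of partly matching transcripts, which the non-targeting control cannot reproduce. Could that mislead me? An off-target effect might slow growth, but a substantial general slowdown would also appear in the matching wells without doxycycline. And since ErbB2 dependence is given, changing my prediction would require an effect that happens to cancel the rescue, or one in the ErbB1 pool that restores both growth and polarity. Neither is likely, though a second ErbB2 duplex would strengthen the attribution.

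The induced wells also differ by doxycycline itself, which can affect mitochondrial translation. At 2 μg/ml for three days I expect little effect beside that of K-Ras, and all three induced groups share the exposure.

So I expect uninduced cultures to form mostly small cysts with one central lumen lined by F-actin and atypical protein kinase C. With doxycycline, non-targeting cysts will contain more nuclei, and fewer will have a single lumen, with filled or multiple lumens and misplaced apical markers instead. ErbB1 knockdown will look much the same as that induced control. ErbB2 knockdown will reduce cell number and restore single, properly lined lumens towards uninduced levels, probably incompletely because some cells escape silencing.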